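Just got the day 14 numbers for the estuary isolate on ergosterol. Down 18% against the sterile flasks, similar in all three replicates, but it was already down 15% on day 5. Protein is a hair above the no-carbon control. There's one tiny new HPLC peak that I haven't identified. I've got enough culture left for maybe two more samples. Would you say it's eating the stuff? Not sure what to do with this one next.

Probably not, at least not as a growth substrate in this medium. An early loss that stalls, with almost no extra protein, fits sticking to cells or limited conversion better than growth. The tiny peak could be a product, but ergosterol also oxidises readily in air and light.

First check your existing chromatograms for that peak in the sterile flasks, and see whether it grew between days 5 and 14. Then spend one sample on recovery: separate pellet and supernatant, saponify the pellet in ethanolic KOH, and extract both with hexane, treating a sterile control identically. If the missing ergosterol comes back, it was just held by the biomass. If it doesn't, and the peak is unique to live cultures, conversion is more likely. Freeze the other sample, protected from light, for LC-MS in that case.

Before using either, transfer about 100 µL into fresh 10 mL cultures with ergosterol alone, no carbon, acetate alone, and acetate plus ergosterol. Match the salinity to the site, wrap them in foil and run sterile controls for two weeks. Acetate checks that the medium supports growth, and the combination tests for cometabolism.

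Some strains use cholesterol only with a particular carrier, and the same may hold for ergosterol. Before calling it negative, run that set with whichever you haven't tried of no carrier, 1% methyl-β-cyclodextrin and 0.05% tyloxapol.

If it grows on acetate but ergosterol gives no clear protein gain with any of them, record it as no growth under these conditions and move on, unless the product itself interests you.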